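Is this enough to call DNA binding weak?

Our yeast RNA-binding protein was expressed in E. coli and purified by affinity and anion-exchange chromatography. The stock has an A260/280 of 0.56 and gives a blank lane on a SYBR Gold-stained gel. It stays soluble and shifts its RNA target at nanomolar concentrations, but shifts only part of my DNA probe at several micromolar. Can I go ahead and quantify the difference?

**Best answer:** Most people would measure the bands and plot fraction bound against protein concentration, and that is the right move here.

The time to hesitate is when a bacterially made protein still carries host RNA, which can hide its DNA binding. You would then compare RNase-treated and untreated aliquots before trusting a poor shift. Your ratio of 0.56 is typical of protein alone, and the blank nucleic acid stain agrees. With no appreciable RNA to digest, pretreatment should make little difference.

Run replicate RNA and DNA titrations in the same buffer, keeping each probe well below the protein concentration that gives half-maximal binding. Include the usual probe-only and protein-only lanes. Subtract background, calculate bound/(bound + free) for each lane, and fit a binding curve. If the DNA series never reaches half bound, give a lower limit for its apparent Kd instead of forcing a fit.

You can then say that the protein binds this DNA much more weakly than its RNA target under your conditions. Sequence specificity and behavior in cells are separate questions.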